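A pulldown is meant to reveal which RNA travels with a chosen protein. Adding the detergent Empigen supposedly leaves only direct contacts. However, one assembly, the exon junction complex, grips RNA so securely that even an indirectly attached member still brings it down.

Detergent can also disappoint microscopists who use it to destroy vesicles for a blank. Briefly treated material, once dyed, may speckle cells almost as brightly as before, and the reason is unknown. In neither case does a treatment's reputation tell you what remains.

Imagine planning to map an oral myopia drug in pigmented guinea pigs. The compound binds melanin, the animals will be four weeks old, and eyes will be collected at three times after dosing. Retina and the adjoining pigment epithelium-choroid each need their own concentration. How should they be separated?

Reputation could decide this choice too. Formalin, like those detergents, is expected to clear away what is being measured, so most workers would cut the eyes fresh. Drug-loaded pigment would probably follow the retina and exaggerate its exposure.

In rats, 90 minutes in 10% formalin makes the layers part more cleanly. Early evidence suggests that pigmented eyes retain most of their drug, by an unknown mechanism, while albinos can read as little as half.

For guinea pigs this is a lead to test. Sample the fluids in situ, start with the rat timing, and inspect the peeled retina histologically. Then compare undivided posterior tissue from fixed and fresh partner eyes, and proceed if the concentrations match within assay noise.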